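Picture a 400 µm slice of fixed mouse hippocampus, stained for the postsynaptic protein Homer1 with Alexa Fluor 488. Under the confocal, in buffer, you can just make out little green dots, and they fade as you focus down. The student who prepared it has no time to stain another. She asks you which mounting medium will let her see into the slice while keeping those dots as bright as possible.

Answer "standard RIMS" and you cost her brightness, the very thing she asked for. RIMS is roughly 80-88% iohexol, or Histodenz. Like related iodinated contrast agents, iohexol dims xanthene dyes, hers included, and more of it means less light. So use less, and let other solutes raise the refractive index. OPTIClear combines 32% iohexol, 25% thiodiethanol and 20% N-methylglucamine, all w/v, at pH 7-8. Soak for six hours at 37 °C and image promptly in it. Some dimming persists, and the benefit for puncta is extrapolated, so have her compare both media on offcuts.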